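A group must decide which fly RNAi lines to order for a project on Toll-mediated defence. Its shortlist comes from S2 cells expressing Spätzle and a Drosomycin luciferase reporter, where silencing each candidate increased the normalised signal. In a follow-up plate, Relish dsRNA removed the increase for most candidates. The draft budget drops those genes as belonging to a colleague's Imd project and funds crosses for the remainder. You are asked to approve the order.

**Question 1. Do the data justify the proposed order?**

They do not, and it could exclude the best Toll candidates. The Spätzle response of this promoter in S2 cells relies on Relish as well as Dorsal, yet persists without the upstream Imd components tested. An increase caused by losing a true Toll inhibitor should therefore also vanish when Relish is silenced. Relish is an unsuitable negative control, and the list must be sorted again using upstream knockdowns.

**Question 2. What work should determine the purchases?**

Evidence across laboratories is mixed, so first check the group's own stock. Test MyD88, Dorsal and Relish, expecting little induction to remain, and Dif, PGRP-LC, Imd, Tab2 and Kenny, expecting most to remain. Cotransfect each dsRNA with the reporter, an actin-driven normaliser and the Spätzle construct. Measure at approximately 48 hours, alongside induced and uninduced GFP dsRNA controls.

Compute percent activity as 100 × R(knockdown) / R(induced GFP), where R is reporter divided by normaliser. The uninduced value corresponds to no induction.

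Next, show that the Imd-side dsRNAs inhibit an Attacin A reporter challenged for four hours with heat-killed E. coli. If they inhibit the Spätzle response as well, resolve possible Imd stimulation before continuing.

Then co-silence every candidate with MyD88 and with Imd in separate wells. Prioritise lines for genes whose increase needs MyD88 and survives loss of Imd.

**Question 3. What must the fly budget allow for?**

It must cover several target genes, with and without infection, because one knockdown can affect different targets in opposite ways. Crosses should be planned around Dif as the main adult Toll effector, since the cell culture requirement cannot be extended to adults. Nor should the plan assume that candidates act above MyD88. Losing a downstream inhibitor of basal MyD88 signalling could give the same suppression.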